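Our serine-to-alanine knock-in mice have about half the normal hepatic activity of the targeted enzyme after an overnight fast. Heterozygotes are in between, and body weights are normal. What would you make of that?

The simplest reading is that the serine is needed for full activity or normal abundance of the enzyme in liver, with each allele contributing independently. Intermediate heterozygotes fit that, and normal body weight is unsurprising, because many enzymes have capacity to spare. It could well be the loss of an activating phosphorylation during fasting, but these data don't yet show that.

First I'd blot for total enzyme in the same livers and express activity per amount of enzyme. If protein is also halved, measure mRNA. Low mRNA suggests that the targeting has disturbed expression or splicing, especially if a selection cassette remains, whereas normal mRNA suggests a less stable protein. If protein is normal, either the phosphate matters or alanine itself impairs the enzyme.

The most informative experiment is to compare fed and fasted wild-type and homozygous littermates, measuring activity, total protein and site phosphorylation. If the genotypes match when phosphorylation is low and separate when it rises, you have good evidence for regulation. Then treat fasted extracts with phosphatase, alongside a mock treatment. Wild-type activity should fall to about the mutant level while the mutant barely changes. If the gap persists despite confirmed dephosphorylation, suspect the substitution itself, and compare unphosphorylated recombinant proteins. Include a glutamine version in that comparison, since it also blocks phosphorylation but stays polar and might keep the basal activity that alanine loses.

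Six to eight mice per group is a reasonable start, matched for sex, age and time of day. Freeze-clamp the liver promptly and homogenize with phosphatase inhibitors, removing them before the phosphatase test, because phosphorylation changes quickly after death. Assay at both subsaturating and saturating substrate, since phosphorylation often shifts affinity more than maximal rate.

To find out whether it matters to the animal, measure the pathway's substrate and product in fasted liver and plasma, then challenge it with a substrate load or tracer. A twofold deficit often shows up only when demand is high.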